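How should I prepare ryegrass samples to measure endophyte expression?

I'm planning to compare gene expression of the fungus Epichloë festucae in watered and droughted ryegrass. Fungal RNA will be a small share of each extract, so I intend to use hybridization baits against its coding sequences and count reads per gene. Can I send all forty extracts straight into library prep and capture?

Pilot one total RNA capture first, using the sample with the least fungus. For Brugia malayi in mosquitoes, rRNA survives capture and raises sequencing needs about two- to sixfold over prior poly(A) selection. Results aren't uniform across labs, so let your own material decide.

Sequence shallowly and map to grass and fungus together. Keep multimapping reads, which expose rRNA, and don't count genes overlapping rRNA as coding. If you can afford enough coding reads, carry on with total RNA. If rRNA squeezes them out, try a poly(A)-selected portion, and move all forty to that prep if it yields more.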